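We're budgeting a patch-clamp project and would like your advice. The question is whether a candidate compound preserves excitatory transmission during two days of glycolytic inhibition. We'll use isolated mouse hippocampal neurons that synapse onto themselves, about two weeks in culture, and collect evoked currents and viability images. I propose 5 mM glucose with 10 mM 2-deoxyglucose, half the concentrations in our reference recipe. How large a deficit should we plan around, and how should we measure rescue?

The usual approach is to keep the sugar ratio and assume the treatment is equivalent or gentler, but toxicity does not follow the ratio. In sparse hippocampal cultures, death at 48 hours rises as a 1:2 mixture is diluted. Evidence for that trend is limited, so rely only on its direction. You could end up patching selected survivors and confusing protection from death with synaptic rescue.

Use 10 mM glucose with 20 mM 2-deoxyglucose, which causes no detectable excess death in Neurobasal A with B-27. Expect it to roughly halve evoked excitatory currents.

First compare it with normal medium and 10 mM glucose plus 20 mM mannitol. Score propidium iodide-positive over Hoechst-positive nuclei through 96 hours in independent preparations. Check that this exact mixture lowers NADH/NAD+ relative to the mannitol control at two hours, an indirect sign of inhibition.

Then record from mixture and mannitol groups, each with compound or vehicle. Rescue means that the compound narrows the gap between them. Budget for a deficit of about half at 10/20 mM, and begin recording once the checks pass.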